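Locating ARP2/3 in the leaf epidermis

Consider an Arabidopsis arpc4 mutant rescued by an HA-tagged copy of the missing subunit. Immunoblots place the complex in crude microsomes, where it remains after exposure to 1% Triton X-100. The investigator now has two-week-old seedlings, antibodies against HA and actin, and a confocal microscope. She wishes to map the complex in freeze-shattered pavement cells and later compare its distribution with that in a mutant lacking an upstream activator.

The conventional preparation is aldehyde fixation followed by detergent, but this can remove ARP2/3 and make it appear scarce. Aldehydes presumably secure it too slowly or incompletely, and its detergent resistance in microsomes offers no assurance about fixed cells.

The solution is to link amines to thiols with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), beginning before aldehyde fixation and continuing throughout it. Dilute Triton is then acceptable. Merely choosing a gentler detergent, such as saponin, has not been shown to work.

The buffer, PEM, consists of 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ (pH 6.9). MBS is dissolved in dry DMSO, diluted only when needed, and kept away from Tris, glycine and thiols. Incubations are at room temperature except the last.

1. Shoots spend 20 minutes in aldehyde-free PEM with 400 µM MBS and 0.05% Triton.
2. They are fixed for 60 minutes in PEM with 2% fresh formaldehyde, 0.5% glutaraldehyde, 200 µM MBS and 0.05% Triton.
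3. Two 10-minute rinses in PEM with 0.05% Triton remove the fixative.
4. Blotted tissue is frozen between slides in liquid nitrogen and fractured between cold blocks.
5. Fragments are gently agitated for 60 minutes in PBS with 0.1% Triton.
6. Two five-minute rinses follow in PBS with 0.05% Triton and 50 mM glycine.
7. Primary antibodies are applied in this solution overnight at 4°C, ahead of routine secondary detection.

Successful preparations show patchy granules, nuclear signal and puncta about 0.4–4 µm across. Because the case for MBS is qualitative and comes from one laboratory, a first run should include identically imaged untagged and MBS-free controls. Actin labeling identifies cells that antibodies entered, and missing HA in those cells suggests extraction.

Young trichomes stain unreliably, and actin may be poorly preserved in activation mutants. Preservation must therefore be checked before genotypes are compared quantitatively.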